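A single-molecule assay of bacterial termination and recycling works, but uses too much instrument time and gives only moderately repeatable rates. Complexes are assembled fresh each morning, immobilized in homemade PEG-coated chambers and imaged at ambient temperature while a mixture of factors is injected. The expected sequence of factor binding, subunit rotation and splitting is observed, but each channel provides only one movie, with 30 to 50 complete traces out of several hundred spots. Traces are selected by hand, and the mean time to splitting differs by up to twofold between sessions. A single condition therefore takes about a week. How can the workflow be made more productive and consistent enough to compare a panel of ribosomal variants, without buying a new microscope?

I would fix temperature and complex preparation first, since they are the likeliest sources of the twofold drift, then increase the yield per injection.

1. Hold the stage, objective and injected solutions at one temperature, preferably 30°C, within 0.5°C. Check inside a chamber with a thermocouple. After peptide release, E. coli ribosomes appear to need an activation step before rotating, which extra RF3 cannot speed up. With RF1 it falls from tens of seconds at 20°C to about a second at 30°C, so a couple of degrees could explain your drift, and warming should shorten the movies. Confirm this on wild type.

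2. Make one large batch of each complex, purify it through a sucrose cushion and store flash-frozen, single-use aliquots at −80°C. Aliquot factors and GTP too, and compare thawed with fresh complexes once.

3. Automate selection with fixed rules and tally why spots fail. Bleaching calls for fresh oxygen scavenger, Trolox and less light, inactivity for better complexes, and sticking for a second PEGylation or Tween-20 wash.

4. Keep traces that end before splitting as censored observations, because requiring complete traces favors fast ribosomes. Measure bleaching without factors so it isn't counted as splitting.

5. Use multichannel slides and a syringe pump. If splitting still takes tens of seconds or longer, cycle through three to five fields per injection, reserving continuous movies for fast steps.

6. Run wild type every session and measure each variant on three days in randomized order.

If throughput still falls short, screen the panel by stopped-flow light scattering and image only the interesting variants.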